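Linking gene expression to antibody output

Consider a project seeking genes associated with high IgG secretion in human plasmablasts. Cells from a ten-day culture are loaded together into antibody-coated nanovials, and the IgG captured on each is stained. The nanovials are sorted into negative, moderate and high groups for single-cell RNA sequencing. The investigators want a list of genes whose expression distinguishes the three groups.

The customary approach is to load on ice, incubate until the signal is strong, and trust the sorted groups, but this can mislabel cells before sequencing begins. Residual secretion during loading deposits IgG on non-secretors' nanovials, while prolonged capture merges the moderate and high groups. Both errors weaken expression differences.

The remedy is to supplement washed, chilled, viable cells with unconjugated anti-IgG at about 25 µg/mL before they contact the nanovials. The mixture is loaded unwashed, at 1.4 nanovials per cell, diluted with 1 mL of cold biotin-free medium, and held on ice for one hour. Two cold rinses on a 20 µm strainer remove the blocker so that it cannot compete during measurement. Secretion is then collected in fresh medium for just 30 minutes at 37 °C, with rotation, and staining follows on ice.

Support for this dose is limited, so a pilot with and without blocker should precede sequencing. Nanovials bearing surface IgM or IgA cells should dim with blocking, while the brightest population should persist.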